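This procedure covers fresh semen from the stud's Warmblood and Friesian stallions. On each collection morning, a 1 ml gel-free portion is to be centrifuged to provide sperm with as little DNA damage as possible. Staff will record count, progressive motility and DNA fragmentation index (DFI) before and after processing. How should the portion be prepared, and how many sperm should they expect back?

1. Mix 60% iodixanol with isotonic buffer at 2:1 for 40% and at 1:2 for 20%. These solutions alone will barely lower DFI, because dead and fragmented sperm float on 40% together with good ones.
2. Add 1 ml of warm extender to the semen, followed by 2 ml of 60% stock. Measure carefully, because the resulting 30% does the separating. Most good sperm rise through it, and most damaged sperm sink.
3. In each of two 15 ml tubes, layer 2 ml of 40%, then 2 ml of semen mixture, then 2 ml of 20%. This gives each population its own boundary.
4. Centrifuge for 20 minutes at 1,000 × g and room temperature to form the bands.
5. Remove the surface band and aspirate the 20%/30% interface. Avoid the band on the cushion, which would put damaged sperm back.
6. Repeat the measurements. Expect DFI to fall by about two-thirds and progressive motility to rise by 10–15 percentage points.

Budget for recovering just over half the sperm, or about a fifth from a highly fragmented ejaculate.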